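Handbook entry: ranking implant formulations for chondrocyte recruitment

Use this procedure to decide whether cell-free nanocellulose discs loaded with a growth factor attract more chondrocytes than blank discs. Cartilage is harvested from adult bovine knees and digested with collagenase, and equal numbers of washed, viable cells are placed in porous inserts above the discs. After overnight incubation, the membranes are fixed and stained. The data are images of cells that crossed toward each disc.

The cartilage is digested before the assay, so every well starts with the same supply of free cells. With intact explants cultured for weeks, surface erosion appears to release chondrocytes and can make deteriorating controls look better at recruitment. Reports on that effect are mixed, so check it by scoring erosion whenever you use such explants. Here no surface remains to erode, and direct counts are appropriate.

1. Code the images, so that knowledge of the formulation cannot influence counting.
2. Count cells on the underside in the same preset fields of every membrane, because choosing fields by eye favors crowded patches.
3. Average the fields within each insert, then the inserts for each formulation within each animal, because cells from one donor are not independent biological replicates.
4. Subtract the blank mean from the loaded mean for each animal, because donors differ in baseline movement.
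5. Report the mean difference with its confidence interval to show its precision. Read a reliably higher count as greater migration toward that formulation in this assay.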